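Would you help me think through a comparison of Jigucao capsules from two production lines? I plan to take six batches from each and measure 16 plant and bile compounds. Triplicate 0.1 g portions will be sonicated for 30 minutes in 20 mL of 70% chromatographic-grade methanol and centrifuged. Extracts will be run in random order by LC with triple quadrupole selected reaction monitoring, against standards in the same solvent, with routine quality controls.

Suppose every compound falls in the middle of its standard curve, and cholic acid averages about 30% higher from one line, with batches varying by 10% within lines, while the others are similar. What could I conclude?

Your detector counts ions with a chosen precursor and product mass at a particular retention time, so the question is whether anything besides cholic acid could supply that extra signal. Solvent background is a poor candidate. An impurity in chromatographic-grade methanol would have to match both the transition and the retention time, and contribute a sizeable fraction of a mid-curve response. It would show in your blanks, and because both lines and the standards share the solvent, it would not favour one line.

Bile acid isomers deserve a closer look, because cholic acid fragments poorly and pig bile contains its isomer hyocholic acid. However, these normally separate on a reversed-phase column, so a clean peak at the standard's retention time makes this unlikely. Differential ion suppression would need to shift the response by about 30% between two versions of the same formulation, which is also unlikely with dilute extracts and 15 other compounds agreeing.

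If the lines were really alike, randomised injections should give means differing by only about 6%, the rough standard error for six batches each with a 10% standard deviation. Your difference is four to five times that, and should survive correction for 16 comparisons.

You could conclude that these batches from one line contain about 30% more cholic acid, with a rough 95% interval of 15% to 50%, while the other measured compounds show no clear difference. The amount or potency of the bile-derived ingredients is the first thing to check in the production records, although the assay alone establishes neither the cause nor any difference in efficacy.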